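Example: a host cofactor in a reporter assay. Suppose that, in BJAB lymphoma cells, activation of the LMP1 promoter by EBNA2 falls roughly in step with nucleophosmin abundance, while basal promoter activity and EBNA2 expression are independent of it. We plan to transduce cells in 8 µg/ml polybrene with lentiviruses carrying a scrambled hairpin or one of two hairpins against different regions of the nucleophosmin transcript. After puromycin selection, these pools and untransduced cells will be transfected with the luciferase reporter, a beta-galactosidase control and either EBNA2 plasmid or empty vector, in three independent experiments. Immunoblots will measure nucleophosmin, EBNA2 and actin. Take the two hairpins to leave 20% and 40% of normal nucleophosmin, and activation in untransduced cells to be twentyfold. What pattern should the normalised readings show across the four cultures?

Twentyfold activation represents one unit of basal activity plus nineteen contributed by EBNA2. If that contribution follows nucleophosmin abundance, 20% remaining gives 1 + 19 × 0.2, or about fivefold, and 40% gives about ninefold.

If this prediction failed despite satisfactory blots and a normal scrambled control, the likeliest hidden cause would be a sequence-specific off-target effect, which a scrambled hairpin cannot reproduce. It would have to impair EBNA2 activation selectively, because general damage to transfection or expression is largely removed by beta-galactosidase normalisation and the matching empty-vector culture. One hairpin might do that enough to shift its value. Two unrelated hairpins doing so in proportion to their knockdown is unlikely, and the stated dependence on nucleophosmin already accounts for the fall. Rescue with a hairpin-resistant construct would provide further confirmation.

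Another possibility is that the blot and reporter sample different cells. The blot averages the whole pool, whereas luciferase comes only from transfected cells, which might be the healthier ones with more nucleophosmin. This would weaken the apparent effect, but erasing it would require expression to come mostly from cells that had escaped knockdown. That is unlikely in a puromycin-selected pool with only 20% of the protein left. Lingering effects of polybrene, transduction and selection are shared by the scrambled pool and would show up in its comparison with untransduced cells.

The expected pattern is therefore about twentyfold activation in both untransduced and scrambled cultures, about eight- to ninefold with the hairpin leaving 40%, and about four- to fivefold with the hairpin leaving 20%. Normalised empty-vector readings should be similar across all four cultures, as should EBNA2 and actin on the blots.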